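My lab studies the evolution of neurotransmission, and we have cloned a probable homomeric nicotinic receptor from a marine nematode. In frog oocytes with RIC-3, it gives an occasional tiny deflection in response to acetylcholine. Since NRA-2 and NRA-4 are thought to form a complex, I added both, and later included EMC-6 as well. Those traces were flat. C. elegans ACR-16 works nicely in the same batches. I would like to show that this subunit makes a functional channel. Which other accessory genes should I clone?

What stands out is that NRA-2 and NRA-4 have only ever gone in together, and EMC-6 only on top of them. Even presumed partners can each rescue a receptor yet give next to nothing as a pair. An incomplete, overexpressed set of helpers may disturb assembly, or the extra RNA may compete for translation. You have not excluded any of the three, so hold off on cloning.

First, set up five groups. One receives your receptor and RIC-3, and one receives your working ACR-16 control. The other three, which deserve most of the oocytes, receive your receptor, RIC-3 and exactly one of NRA-2, NRA-4 or EMC-6. This separation is the change that matters most. I would favor NRA-2, although that rests on noisy evidence from very few receptors. UNC-50, UNC-74, EAT-18 and MOLO-1 can wait.

Deliver 12.5 ng of each cRNA in 50 nL, and challenge 12 to 15 cells per group with 100 µM acetylcholine. Success may mean uneven responses of tens of nanoamperes. Record the groups side by side and carry on to day three or later, since day two may show only half as much current.

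Next, reproduce the best condition in a new batch. Build on it one protein at a time, keeping a combination only when it does better than your best lone helper. Move to pairs if none works alone. Top up the smaller mixtures with an unrelated cRNA so that you can tell interference from simple RNA overload.

Finally, if you want concentration-response curves and still lack the signal, replace your receptor's large intracellular loop with that of ACR-16 and screen the helpers again. Make the reverse swap too, and compare it with unmodified ACR-16. The loop can alter EC50 values, Hill slopes and relative agonist responses, so the chimera will only approximate your native receptor.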